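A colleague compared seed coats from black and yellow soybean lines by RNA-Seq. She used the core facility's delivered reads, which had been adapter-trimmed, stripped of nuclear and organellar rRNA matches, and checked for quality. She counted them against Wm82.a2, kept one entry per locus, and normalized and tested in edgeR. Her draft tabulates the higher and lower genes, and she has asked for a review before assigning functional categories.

The rRNA reads were removed before anything was counted, and that settles the main concern with this annotation. Wm82.a2 treats dozens of ribosomal DNA segments as genes, which can turn up as hits in a single direction when groups contribute unequal amounts of rRNA to the alignment. Here, the reads that would feed those models never reached it. Her totals need no further correction on that account. She should proceed with functional categories for each direction, using the genes she tested as the background for any enrichment analysis.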